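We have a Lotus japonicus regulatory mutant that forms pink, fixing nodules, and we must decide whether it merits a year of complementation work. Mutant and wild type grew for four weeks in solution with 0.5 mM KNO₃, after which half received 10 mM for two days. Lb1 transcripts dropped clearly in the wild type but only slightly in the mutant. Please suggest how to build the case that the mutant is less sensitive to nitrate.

The 0.5 mM KNO₃ in your growth solution means that both control groups have already met nitrate. That dose allows nodulation but can remove over half of Lb1 transcripts within two days. A hypersensitive mutant could therefore look insensitive, having completed most of its decline before you treated it. Settle this before starting complementation.

1. Keep both genotypes on nitrogen-free Broughton and Dilworth medium for four weeks after inoculation. Their nodules will feed them.
2. Assign each genotype to two days of 0, 0.5 or 10 mM KNO₃, or 10 mM KCl.
3. Collect all nodules at one age, since Lb1 falls as they mature. Assay each Lb gene separately against two stable reference genes.
4. For each genotype, calculate f = 1 − (expression at 0.5 mM / expression at 0 mM). A low-nitrate control multiplies the true fold repression by (1 − f), so unequal values of f can create or conceal a difference.

Proceed if the mutant still responds weakly against its own nitrate-free control. The effect of prolonged 0.5 mM feeding is uncertain, so add that regime if you want to explain your first result.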